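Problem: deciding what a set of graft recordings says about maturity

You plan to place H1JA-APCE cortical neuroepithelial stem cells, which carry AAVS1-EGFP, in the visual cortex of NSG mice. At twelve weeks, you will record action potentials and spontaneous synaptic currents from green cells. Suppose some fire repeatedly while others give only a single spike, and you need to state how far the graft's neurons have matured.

What goes wrong: Some human neurons in these grafts are EGFP-dim or negative, and a search for green cells passes over them. The evidence is qualitative histology, which gives no figure for the shortfall.

Possible cause: Silencing during differentiation could hide mature neurons. Mosaic expression, or fading unrelated to maturity, could instead leave a representative sample.

What to do:

1. Put Alexa Fluor 594 in the pipette, and confirm each filled cell's human origin with STEM121 after fixation.
2. To see the graft's neurons regardless of EGFP, block fixed 18 µm sections in 10% goat serum, 0.5% BSA and 0.3% Triton.
3. Apply STEM121 and MAP2 primaries overnight at 4 °C, followed by secondaries for 1 hour at room temperature. Keep green free.
4. Find double-positive cells, then note which have little or no native EGFP. MAP2 identifies neurons but does not establish functional maturity.

Most importantly, narrow the claim, because staining afterward cannot change which cells you sampled. Give the repetitive-firing proportion and synaptic rates under the heading "EGFP-positive graft neurons at twelve weeks."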